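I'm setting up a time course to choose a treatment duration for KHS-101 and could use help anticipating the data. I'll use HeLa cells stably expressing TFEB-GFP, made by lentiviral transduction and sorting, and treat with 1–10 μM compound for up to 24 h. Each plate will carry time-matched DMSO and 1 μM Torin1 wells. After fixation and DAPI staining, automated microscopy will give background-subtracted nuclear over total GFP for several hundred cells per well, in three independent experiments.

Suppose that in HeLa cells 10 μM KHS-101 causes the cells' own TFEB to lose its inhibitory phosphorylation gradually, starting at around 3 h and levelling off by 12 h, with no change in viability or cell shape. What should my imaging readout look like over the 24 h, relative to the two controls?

Nuclear translocation assays work best in flat, adherent cells with distinct nuclei and a reporter that remains under normal regulation. HeLa cells expressing TFEB-GFP are a standard example, and unchanged shape and viability remove the main geometric sources of error.

One concern is that excess reporter could overwhelm phosphorylation or 14-3-3 retention and sit in the nucleus already. To hide the response, this would have to push the baseline close to its ceiling. That is unlikely in a stable, sorted line of moderate brightness, and a clear gap between DMSO and Torin1 checks it directly. Another is that nutrient depletion or crowding could shift localization over 24 h. Such drift should be modest in subconfluent cultures with complete medium, and the time-matched DMSO wells will show it. The reporter shares the regulatory sites of endogenous TFEB and redistributes within tens of minutes, so it should add little delay to a change unfolding over hours.

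At 10 μM, nuclear over total GFP should therefore match DMSO until about 3 h, rise gradually, and level off at around 12 h, staying elevated through 24 h if dephosphorylation persists. DMSO should remain low and roughly flat. Torin1 should rise within about an hour and stay high, perhaps easing later. The KHS-101 plateau will probably lie at or below the Torin1 level, depending on how complete dephosphorylation is, and lower doses should give smaller or later rises. About 12 h is the sensible treatment duration, with samples at 1, 3, 6, 9, 12 and 24 h defining the curve.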